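One odd frame in a video of a crawling worm can persuade software that the animal has stopped roaming. If the program assumes bell-curve scatter, it regards outliers as nearly impossible and accommodates them by declaring a change of behaviour. Long bouts get chopped into fragments.

Fruit fly genetics has a quieter example. Gene silencing is read from eye pigment, often assuming that two reporter copies would normally yield twice as much as one. At some genomic sites they yield far more, and nobody knows why. Silencing is then underestimated.

The two share no biology, but in each an untested expectation distorts the thing being measured.

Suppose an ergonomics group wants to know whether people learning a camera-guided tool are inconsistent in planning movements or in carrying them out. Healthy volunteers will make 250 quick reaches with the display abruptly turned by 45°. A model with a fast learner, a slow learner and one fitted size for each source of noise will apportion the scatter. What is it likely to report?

The untested expectation is that one size suits each noise throughout practice. It stands where the bell curve and the doubling stood, and the apportioning must absorb any mismatch. Those examples cannot tell us which way. In rotation learning, however, such fits blame execution too much and planning too little, which could send the designers off to steady a handle when more of the trouble lies in aiming.

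The evidence is still limited, but the fast learner's planning noise appears to swell with the correction it holds. The group should add a variance term proportional to that correction squared, and also try a rival in which large errors make execution noisier. Fit scores such as AIC separate these weakly. A clearer test is to subtract each person's noise-free curve and track how successive leftovers vary together, their lag-one autocovariance, over windows of about 21 reaches. Checked against simulations of each model, an early climb points to planning, and an early fall to execution.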